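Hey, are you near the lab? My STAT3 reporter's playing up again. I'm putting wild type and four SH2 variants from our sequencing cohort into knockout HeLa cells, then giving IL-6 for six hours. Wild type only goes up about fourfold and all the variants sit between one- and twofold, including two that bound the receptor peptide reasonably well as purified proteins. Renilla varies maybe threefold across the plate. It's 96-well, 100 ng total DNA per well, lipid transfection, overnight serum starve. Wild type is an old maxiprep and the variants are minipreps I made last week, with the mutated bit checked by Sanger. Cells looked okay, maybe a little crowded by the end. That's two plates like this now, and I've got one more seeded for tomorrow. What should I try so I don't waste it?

My first suspect is the DNA, since all your variants are minipreps and only wild type is a maxiprep. Endotoxin or overestimated concentrations could make them all look weak.

For tomorrow, I'd do the following:

- Prepare all five plasmids side by side with a low-endotoxin kit, starting cultures tonight. If time is short, clean up the existing preps together. Quantify with a dye and check them on a gel.
- Include both old and new wild type, plus empty vector, each with and without IL-6 in at least triplicate. An ordinary wild-type miniprep is the most direct test: if it also responds poorly, the prep method is to blame.
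- Use one reporter and Renilla master mix and avoid the edge wells to reduce scatter.
- Transfect at about 60 to 70% confluence, reseeding if needed, because crowding can raise basal STAT3 activity.
- Save spare wells for total STAT3 and pY705 blots after 20 to 30 minutes of IL-6.

Check your existing raw readings now, too. Low Renilla in the variant wells points to the DNA, whereas high unstimulated firefly could mean activating variants, which fold induction would hide.

If matched preps express equally and still respond poorly, sequence the whole plasmids. The defect may well be real, since the SH2 domain must support dimerisation as well as receptor binding.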